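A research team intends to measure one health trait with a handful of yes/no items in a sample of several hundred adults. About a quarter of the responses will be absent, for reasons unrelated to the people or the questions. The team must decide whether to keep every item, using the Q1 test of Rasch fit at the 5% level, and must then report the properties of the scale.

Question 1. Since the responses are absent by chance, can the team safely enter the answer that the model considers most likely?

No. With this share absent, a single round of such entries leads Q1 to reject a true model most of the time. Even with only a tenth absent, it does so about a fifth of the time. Rounding is the main cause: people with a 60% chance of saying yes are all recorded as saying it. Repeating the fitting and rounding is no remedy. Using each person's rounded mean is also unsafe, because with a fifth missing it keeps rejection near 5% while more than doubling latent variance and flattering reliability and scalability.

Question 2. What should the team do instead?

It should fit every observed response by marginal maximum likelihood, with no imputation, and compute H pair by pair. This gives nearly unbiased latent variance and difficulty spread. Reliability dips somewhat, and false rejection is roughly 10% at a fifth missing.

If it needs a completed table, it should estimate ability θ and difficulty δ, then generate each missing response at random, with a chance of yes equal to 1/(1 + exp(δ − θ)). It can limit this to people who answered over half the items, while keeping what the others supplied. Rejection then sits near 5%.

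It should also test the complete cases. They give false rejections at about the nominal rate or less, but a pass is weak support because few people remain.

Question 3. What should be checked and reported?

The rates above are established for simulated five-item scales, so the team should simulate many samples from its unimputed fit. It should delete a quarter of the responses, both at random and according to ability, rerun the analysis, and compare rejections and estimates with the undeleted versions. Because draws cut the variance of the difficulties by one to two thirds, it should report difficulties and latent variance from the unimputed fit. An item stays unless its misfit persists under draws or in complete cases.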